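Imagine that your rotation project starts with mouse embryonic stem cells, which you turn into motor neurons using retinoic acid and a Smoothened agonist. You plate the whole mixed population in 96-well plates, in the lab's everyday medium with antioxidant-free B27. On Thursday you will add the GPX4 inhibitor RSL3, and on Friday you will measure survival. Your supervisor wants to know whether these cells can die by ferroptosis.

Before Thursday, read the medium recipe. You'll probably find β-mercaptoethanol, and it protects these cultures from RSL3, even with that special B27. Living cells on Friday would therefore not prove intrinsic resistance. Laboratories don't all see the same thing, so split your batch and run the doses with and without it. Take it out properly, with a full medium change and drug dilutions that lack it too. If more cells die without it, and one micromolar ferrostatin-1 saves them, leave it out whenever you run this test.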